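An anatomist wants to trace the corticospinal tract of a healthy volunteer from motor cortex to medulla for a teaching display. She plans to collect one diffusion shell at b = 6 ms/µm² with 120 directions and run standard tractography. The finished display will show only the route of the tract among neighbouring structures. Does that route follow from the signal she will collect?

Start with water in a fibre bundle, which moves more freely along the fibres than across them. At high b, signal survives mainly when the gradient lies across the bundle. A voxel's signal is therefore approximately its fibre orientation distribution, F, convolved over the sphere with a single-fibre response, R:

S = F ∗ R.

Deconvolving S gives F, whose peaks indicate the directions to follow.

Trouble arises when one goes further and converts the decay between high-b shells into an axon radius. In the healthy human corticospinal tract, spherical-mean and spherical-variance radii are each repeatable but systematically different, so a radius measurement calls for computing both.

Her display, however, shows only a route. That depends on where the peaks of F point, and no radius enters the calculation. There is nothing for the two estimates to disagree about.

She should correct motion and distortion, estimate R, and perform constrained spherical deconvolution. She can then track from motor cortex through the posterior limb of the internal capsule and cerebral peduncle to the pyramid, and build the display as planned.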